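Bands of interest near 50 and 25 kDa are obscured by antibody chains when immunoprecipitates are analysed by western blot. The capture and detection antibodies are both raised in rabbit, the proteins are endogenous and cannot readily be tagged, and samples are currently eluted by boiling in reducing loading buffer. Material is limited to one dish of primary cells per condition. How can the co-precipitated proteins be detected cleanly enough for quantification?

I would keep your immunoprecipitation as it is and switch to a conformation-specific anti-rabbit HRP secondary, such as TrueBlot or VeriBlot. These recognise the native detection antibody but largely ignore denatured chains on the membrane, so they address both the 50 and 25 kDa regions without costing sample. A light-chain-specific secondary would only clear the 50 kDa region.

Complete denaturation is essential, so heat for 5 to 10 minutes at 95°C with fresh 50 to 100 mM DTT. Use only 1 to 2 µg of capture antibody, block with 5% milk, and start the secondary at about 1:1,000. Magnetic beads help limit losses, but protein A or G shed during boiling can bind detection antibodies and produce its own bands.

If background persists, conjugate HRP directly to the detection antibody and omit the secondary. This needs antibody free of BSA, azide and amine buffers, and may cost some sensitivity. If the mass of heavy chain distorts your band, crosslink the capture antibody to the beads with 5 mM BS3 for 30 minutes, quench with Tris, and prewash with glycine to remove uncoupled antibody. Elute with 0.1 M glycine at pH 2.5 and neutralise, or use nonreducing SDS buffer at 70°C, adding DTT only after removing the beads. Check that crosslinking has not impaired capture.

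Work out the conditions on a cell line or spare lysate before using the primary cells. Include antibody and beads without lysate to reveal residual chain signal, and a nonspecific rabbit IgG precipitation to show background binding. Save about 5% of each lysate as input.

For quantification, use unsaturated digital exposures, confirm linearity with a dilution series, and normalise each partner to the bait recovered in the same lane. Cutting the membrane lets you probe well-separated proteins from one sample without stripping. Aim for at least three independent cell preparations, with the conditions you are comparing on the same blot.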